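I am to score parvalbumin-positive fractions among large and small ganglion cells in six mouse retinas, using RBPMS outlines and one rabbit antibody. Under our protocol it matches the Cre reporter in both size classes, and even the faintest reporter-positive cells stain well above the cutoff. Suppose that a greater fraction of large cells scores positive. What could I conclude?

Off-target staining is the obvious worry, but the reporter match answers it.

I am also comparing unlike cells through one reagent, which might detect them unequally. Large ganglion cells can be weak with one specific parvalbumin antibody and strong with another, for no known reason, so ranking their expression would call for a second antibody.

To spoil a count, though, that effect would have to push positive cells below the cutoff. Our faintest ones clear it comfortably, and a dim positive counts exactly as much as a bright one.

I'll go ahead with the one antibody, calculate both fractions per retina, and compare them with animals as replicates. A consistent excess would mean that large ganglion cells are more often parvalbumin-positive.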